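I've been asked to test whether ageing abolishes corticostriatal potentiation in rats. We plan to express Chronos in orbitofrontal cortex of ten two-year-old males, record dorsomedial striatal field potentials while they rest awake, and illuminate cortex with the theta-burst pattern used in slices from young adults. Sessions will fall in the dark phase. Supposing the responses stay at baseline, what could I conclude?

My comparison changes two things, age and preparation. A treatment's effect belongs partly to the conditions it was worked out in, so after a move it may do nothing even in normal subjects. Its failure then gets blamed on whatever was under study.

Here that would be age. I could report lost plasticity when young awake rats would have been equally unmoved.

Slice protocols do work in some awake preparations. But in the mouse orbitofrontal–dorsomedial striatal pathway, theta-burst and 5 Hz stimulation can leave responses near control levels, while minutes of 60 Hz strongly depress them. That evidence is thin, and labs get mixed results for unknown reasons, so for rats I have only a suspicion.

To settle it, I'll screen those protocols in young awake rats first, recording 30 minutes before and after induction and subtracting the change in time-matched controls given only test pulses. I'll confirm evoked spiking and calculate confidence intervals across animals. Five minutes at 60 Hz is my candidate for showing that the response can change at all. A flat trace in old rats will speak to ageing only if theta-burst potentiates young ones on the same rig.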